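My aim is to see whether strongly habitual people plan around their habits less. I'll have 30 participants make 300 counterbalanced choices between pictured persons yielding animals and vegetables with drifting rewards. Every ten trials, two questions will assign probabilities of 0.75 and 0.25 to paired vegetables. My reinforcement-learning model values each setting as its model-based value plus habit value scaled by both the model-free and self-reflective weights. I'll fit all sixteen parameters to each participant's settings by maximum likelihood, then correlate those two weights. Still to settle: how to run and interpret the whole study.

Maximum likelihood can separate two parameters only if they affect the predictions differently. In my setting values, the model-free and self-reflective weights appear only as a product. Doubling one and halving the other leaves the likelihood unchanged, so the trade-off is exact. The fitted pair will depend on starting values and bounds, and sliding along that ridge could produce a negative correlation resembling my hypothesis. More participants or settings would not help, and the correlation as planned would be uninterpretable.

I need to anchor the model-free weight in the 300 person choices, where it acts without the self-reflective weight. I'll fit choices and settings jointly, reduce the sixteen parameters where possible, and estimate the correlation hierarchically, since an overestimated model-free weight still pushes the other down. Before recruiting, I'll simulate participants with zero and negative true correlations and check that the fit distinguishes them. Thirty people give good power only for correlations of roughly 0.5 or larger even with precise measurements, so those simulations should also set my sample size.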